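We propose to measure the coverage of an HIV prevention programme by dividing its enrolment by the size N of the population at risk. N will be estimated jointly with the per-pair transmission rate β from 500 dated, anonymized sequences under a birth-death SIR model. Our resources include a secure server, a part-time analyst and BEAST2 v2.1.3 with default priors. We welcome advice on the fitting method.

Your denominator is entangled with another unknown, because early growth measures βN. Estimates coupled in this way can be individually far off yet jointly plausible, and convergence won't reveal it.

Default BEAST2 v2.1.3 can, for reasons not yet understood, raise N roughly fivefold and lower β roughly tenfold. A programme reaching half its population would then appear to reach a tenth.

I recommend cross-checking N and β by approximate Bayesian computation with a tree-shape kernel, which can recover them far better. Specify a time-scaled maximum-likelihood tree, about ten simulated trees per proposal pruned to 500 tips, and about 10,000 steps. Retain BEAST2 for removal and sampling rates, where it has the advantage. As other groups report mixed results, budget for testing both pipelines on simulated alignments with known N before quoting any coverage figure.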